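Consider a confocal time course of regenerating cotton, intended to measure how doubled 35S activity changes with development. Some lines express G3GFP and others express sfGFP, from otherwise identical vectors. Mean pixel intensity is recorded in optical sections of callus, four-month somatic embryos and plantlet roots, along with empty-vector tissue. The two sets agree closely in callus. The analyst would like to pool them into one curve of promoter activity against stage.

Two different proteins are standing in for one promoter, and their agreement has been established only before differentiation. In cotton embryos, G3GFP becomes pale while sfGFP, like Clover, stays bright. Pooling would attribute that loss to a promoter that can still drive strong signal at four months.

To separate the effects, model the intensity for variant v at stage s as:

I(v,s) = B(s) + k(v) × L × P(s) × T(s) × F(v,s)

Here B is background, k is detection efficiency, L is the line's insertion effect, P is promoter activity, T is tissue transmission, and F is fluorescence obtained per unit of promoter activity. Each term dictates a step.

1. Remove B by subtracting matched empty-vector tissue.
2. Hold k constant by fixing laser power, gain and pinhole.
3. Make P and T common to both variants by regenerating them together and matching stage and imaging depth.
4. Average several independent lines to reduce the influence of L, following the same lines throughout.
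5. Divide corrected candidate intensity by corrected sfGFP intensity to obtain R(s). P and T cancel.
6. Calculate Q = R(embryo) / R(callus), and repeat for organs. Constant factors cancel, leaving the relative change in F.

A Q consistently below one implicates the variant. If both signals fall together, investigate P or T. Callus alone cannot supply Q, and a transient assay shows only that a construct works.

Low intensity also cannot establish absence or silencing, so test dim tissue by PCR and western blot, and later confirm cosegregation in progeny. Where old leaves obscure green signal, use young ones or a red reporter, choosing tdTomato, or mCherry for fusions, over mRuby2.

Build the curve from sfGFP lines. The reason F changes is unknown, and the evidence is qualitative, from one cultivar, with insertion effects still possible, so Q must be measured locally.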